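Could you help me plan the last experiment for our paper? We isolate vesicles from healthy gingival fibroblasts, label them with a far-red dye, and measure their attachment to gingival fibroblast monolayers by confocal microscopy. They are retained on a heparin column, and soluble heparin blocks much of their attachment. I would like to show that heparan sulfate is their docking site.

Remove heparan sulfate (HS) from each surface separately, and prepare to measure a several-fold increase as well as a loss. With fibroblasts, either digestion can give roughly 2 to 2.5 times control binding even when heparin inhibits it. Heparin is more sulfated and less selective than HS, so it cannot identify your docking site.

1. Set the detector gain using a digested pilot. Verify a linear response over about 0.1 to 5 times control, then lock the settings. Optimizing on untreated cells risks saturating your most informative wells.
2. Give cells heparinase I at 1.2 milliunits/mL and heparinase III at 0.6 milliunits/mL for one hour at 37°C. Run mock and chondroitinase ABC wells too, and adjust doses until immunostaining confirms removal.
3. Digest labeled vesicles overnight at room temperature with half those concentrations. Repurify both digested and mock vesicles by size exclusion, verify HS loss by ELISA, check that size and brightness are unchanged, and equalize counts.
4. Add about 5 × 10^10 vesicles/mL to chilled cells for one hour at 4°C. Wash, fix, and image.
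5. Include a known HS-dependent ligand, which should lose most of its binding to digested cells.
6. Use one threshold per experiment and divide integrated fluorescence by nucleus count. Across independent paired experiments, calculate exp(mean(ln(treated/mock))) and t-test the log ratios against zero.

A decrease supports your docking model, while an increase suggests that HS obstructs attachment. In that case, screen immobilized matrix proteins, including collagen I and fibronectin, and then remove candidates from the cells. Collagenase plus dispase can implicate the matrix but cannot single out a protein.

The barrier evidence rests on one fibroblast line, and other labs report mixed results, so let your gingival data decide the claim. Restrict it to attachment, since cold binding does not measure uptake.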